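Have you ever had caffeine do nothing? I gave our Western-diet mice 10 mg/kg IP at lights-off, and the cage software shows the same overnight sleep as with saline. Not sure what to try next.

My best bet is timing. At lights-off, mice are already mostly awake, so caffeine has little sleep to remove. Its half-life in mice is also only about an hour, and a brief effect followed by rebound can vanish in an overnight total.

First, replot your existing data in hourly bins and look at sleep latency and the first three hours. If the saline mice barely slept then, you probably have your explanation. If the software uses beam breaks, plot the raw counts too and report them as locomotor activity. Beam scoring can miss the extra nighttime sleep of obese mice, so it might also hide a caffeine effect.

Next, give the same 10 mg/kg about two hours after lights-on, when they would normally be asleep. Habituate them to saline injections for three days, since handling alone keeps them up, then run a counterbalanced crossover with two or three days between doses. Make the solution fresh at 1 mg/mL and give 10 mL/kg. Check the bottle too, because caffeine citrate is only about half caffeine by weight. I'd expect an hour or two of extra wakefulness.

If that still looks flat, compare a few hours of video with the software's calls to catch gross errors, though only simultaneous EEG/EMG can validate them in heavy mice. If the scoring holds up, try 5, 10 and 20 mg/kg alongside chow controls. A response in only the chow mice would suggest a real diet effect worth confirming by EEG.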